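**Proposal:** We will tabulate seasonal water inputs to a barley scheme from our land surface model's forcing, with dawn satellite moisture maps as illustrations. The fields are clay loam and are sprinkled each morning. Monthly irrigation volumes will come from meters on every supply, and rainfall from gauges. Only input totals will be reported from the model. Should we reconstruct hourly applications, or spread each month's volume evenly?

**Review:** Even spreading imposes a structure known to be false, which can corrupt whatever is fitted alongside it. Microscopists who match still templates to moving molecules, for example, obtain spurious tilts.

In irrigation retrieval, steady input can leave soil drier than morning pulses. With 0.01 cm³/cm³ worth a fifth of the total, the fit may add half again while still correlating well. The evidence is mixed, so anyone retrieving amounts should check their own model.

But compensation needs a free quantity, and you have none. Your volumes come from meters, and nothing is adjusted to match the satellite. A month's water sums to the same figure however it is divided among hours. Take the second option, spread each volume evenly, and report the totals.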